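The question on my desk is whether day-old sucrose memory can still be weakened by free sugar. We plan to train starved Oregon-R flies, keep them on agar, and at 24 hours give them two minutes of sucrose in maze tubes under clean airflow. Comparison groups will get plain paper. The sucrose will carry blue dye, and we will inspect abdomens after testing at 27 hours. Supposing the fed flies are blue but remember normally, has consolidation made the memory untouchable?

Most people would ask whether the flies ate in so short a time, but blue abdomens would answer that. What bothers me is attributing a negative result to timing when the setting has no positive control. Receiving a reward doesn't guarantee that a memory will be revised, since the same encounter can be effective in one environment and ineffective in another. In an ineffective one, memories of every age would look stable.

For this assay, maze tubes may well be such an environment. Sucrose given there at three hours leaves learned approach intact, while sucrose in housing vials lowers it, even when given at 24 hours. Our plan could overstate the memory's durability, and I might announce a window that closes within a day when it is actually still open.

I can't say what the vial contributes. Sugar may be more surprising where flies have been starving, but that is a guess. Whether the place matches training doesn't decide it, because training in vials doesn't stop vial exposure from working.

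The 24-hour step therefore moves into vials like the housing: 25 ml, with 3 ml of 1% agar and a lining of dried sucrose paper, or plain paper for controls. Two minutes should suffice, though I'll use the standard five. No odor goes in, as a novel one would shield the memory. I'll return the flies to sugar-free agar, test at 27 hours, and collect at least ten reciprocal replicates per condition. Another group will get sucrose in identical unscented vials at three hours, to check that the procedure works in our hands.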